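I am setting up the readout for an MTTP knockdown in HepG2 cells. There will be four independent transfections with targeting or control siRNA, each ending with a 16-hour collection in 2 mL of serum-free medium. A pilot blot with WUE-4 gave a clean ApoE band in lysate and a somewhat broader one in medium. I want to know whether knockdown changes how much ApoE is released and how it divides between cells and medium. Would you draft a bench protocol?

The essential step is to remove sialic acid before comparing lanes. Sialylated ApoE runs more slowly and gives less WUE-4 signal, even after boiling in SDS. Medium can contain much more of it than lysate, and knockdown might shift the proportion further. Direct densitometry could then suggest retention where there is none, even if you integrate the whole broad band.

1. Collect and clear the medium. Lyse the cells in an enzyme-compatible buffer with 1% Triton X-100 and protease inhibitors. Leave out SDS, which can inactivate the enzyme, and record all volumes.
2. If necessary, concentrate the medium on a 10 kDa filter and check recovery.
3. Take two equal aliquots of every medium and lysate, including control siRNA samples. Add broad-specificity neuraminidase to one and buffer to the other. Start with one hour at 37°C. You do not need O-glycosidase.
4. Add sample buffer and load partners on the same gel. Include enzyme alone to exclude cross-reactivity, and a dilution series, since stronger signals may leave the linear range.
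5. Confirm complete digestion. Upper bands should collapse into a faster one, and more enzyme or time should produce no further increase.
6. Sum the ApoE bands per lane and calculate G = digested signal / mock signal. If G is equal across samples, the bias cancels.
7. For each transfection, divide the digested knockdown medium signal by the digested control signal, after normalizing to cell protein.
8. Scale digested medium and lysate signals to the whole well to obtain M and C. The share in the medium is M / (M + C).

The evidence behind this precaution is narrow, and knockdown may not behave like chemical inhibition, so let your own gains decide. Check any important difference by mass spectrometry of unglycosylated peptides. Describe the medium values as net accumulation, because reuptake and degradation also affect them.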